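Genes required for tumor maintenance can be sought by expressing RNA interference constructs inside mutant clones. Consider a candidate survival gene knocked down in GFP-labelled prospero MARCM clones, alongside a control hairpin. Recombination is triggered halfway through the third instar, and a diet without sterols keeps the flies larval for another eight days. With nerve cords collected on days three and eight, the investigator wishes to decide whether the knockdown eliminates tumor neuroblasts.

A claim of elimination requires evidence that does not depend on the clone reporter. Over a chase this long, late-induced prospero neuroblasts seldom divide and come to resemble quiescent cells. Many cease to show GFP yet remain detectable with Miranda antibodies. Green cells can thus disappear from either genotype without dying, and a knockdown that merely changes labelling could pass for a hit.

Search the whole cord in the Miranda channel. Take each connected group of excess neuroblasts as a clone, leaving out the single neuroblasts that occupy regular positions in age- and diet-matched controls. Record cells per group and groups per cord, including those with no green signal. Then calculate the proportion of these cells that express GFP, separately for each hairpin and day. Never borrow the control's proportion to correct the knockdown.

Pursue elimination only if the Miranda totals decline, and then assay death and differentiation directly. The extent of GFP loss is known only qualitatively, and grouping by contact has not been verified by separate lineage tracing. Check that uninduced animals lack such groups.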